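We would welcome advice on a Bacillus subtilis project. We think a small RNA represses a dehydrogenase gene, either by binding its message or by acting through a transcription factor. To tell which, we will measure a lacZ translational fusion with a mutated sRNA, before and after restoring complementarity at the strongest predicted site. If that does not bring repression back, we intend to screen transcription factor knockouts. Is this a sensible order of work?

Add one stage before the screen. Restoring a single site can miss direct pairing when the same sRNA bases match a second one. In E. coli, a plasmid-overexpressed OxyS mutant needs both of its matches in a nusG translational reporter compensated, probably because it pairs at both. That requirement has not been established for your pair, so test for it.

If rescue fails, verify that the mutant RNA accumulates, and redesign it otherwise. Next, scan the nearby sequence, including upstream of the ribosome-binding site, for another match to the segment you altered. If one exists, compensate it alone and together with the first. Assay all four fusions with empty vector, wild-type sRNA and mutant sRNA. Divide each fusion's empty-vector activity by its activity with sRNA, since the edits can change basal expression.

Accept direct pairing if any edited fusion responds only to the mutant while the original responds only to wild-type. If none does, keep the question open, examine RNA levels and leader folding, try another compensatory pair at the top site, and begin your screen.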